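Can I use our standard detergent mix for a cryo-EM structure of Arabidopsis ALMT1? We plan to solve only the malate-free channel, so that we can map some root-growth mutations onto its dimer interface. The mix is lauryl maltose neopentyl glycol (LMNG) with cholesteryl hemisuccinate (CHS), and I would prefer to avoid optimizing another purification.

Yes, that mix suits your purpose. The family member for which it causes trouble is Arabidopsis ALMT9. In detergent, CHS lodges in that protein's fenestrations, the side openings of the pore, and its succinate groups occupy malate sites. Samples with and without malate then yield the same lipid-plugged classes. Someone looking for ALMT9's unplugged states should purify without CHS, and that is also the best starting point for other fenestrated ALMTs.

You are after malate-free ALMT1, however. It lacks those fenestrations, and its malate-free structure is essentially the same in LMNG with CHS as in glyco-diosgenin. That equivalence covers exactly the protein and state on which you want to place your mutations. Changing detergent would cost you time and material, with no expected change in the model of the dimer interface.

Keep your LMNG and CHS, take a clean dimer peak from size exclusion, and put your effort into good ice and enough particles to resolve the side chains at the interface.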